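A fine tube in the brainstem, delivering only drug-free fluid, can nearly stop a narcoleptic mouse's attacks of immobility. Stress may be responsible. A drug that prevents attacks then has almost nothing to act on.

Similarly, in one mouse line built for deleting the Atf4 gene on demand, the preparatory insertion already silences it, so deletion seems inconsequential. Each control has used up the change being sought.

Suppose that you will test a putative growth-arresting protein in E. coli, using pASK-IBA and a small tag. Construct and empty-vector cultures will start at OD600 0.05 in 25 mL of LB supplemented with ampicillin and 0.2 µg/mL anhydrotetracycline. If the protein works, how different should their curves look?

This design also lacks an untouched baseline, so anything its control loses comes out of the visible effect. Like those mice, your empty-vector cells may be affected already. Expect a gap that could be small enough to make a real inhibitor look ineffective.

Specifically, anhydrotetracycline added at inoculation can slow empty-vector cells by an unknown mechanism. Plasmid-free cells are unharmed and won't warn you. Use this procedure instead.

1. Grow three independent cultures per strain to OD600 0.5 without inducer.
2. Split each between 0.2 µg/mL anhydrotetracycline and solvent.
3. Read half-hourly for four hours, diluting dense samples.
4. If the empty-vector curves overlap, compare the growth each strain loses on induction. Otherwise, reduce the dose or induce later, and verify expression.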